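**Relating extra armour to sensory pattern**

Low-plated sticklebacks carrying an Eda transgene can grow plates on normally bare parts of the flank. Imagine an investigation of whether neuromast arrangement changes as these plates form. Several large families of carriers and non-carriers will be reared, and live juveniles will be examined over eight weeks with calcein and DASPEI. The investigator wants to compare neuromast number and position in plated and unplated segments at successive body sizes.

The two dyes call for different schedules. Calcein can be applied weekly to watch plates accumulate in one animal. DASPEI, applied repeatedly to developing sticklebacks, gives unreliable neuromast labelling, for reasons that are not understood. The observation remains anecdotal and is not reproduced equally in all laboratories. It matters here because later sessions would bring both more plates and more dye exposures, so a labelling failure could be mistaken for an effect of the new bone.

The essential precaution is to take neuromast data from fish that receive DASPEI only once.

First, house a cohort of each genotype individually. Stain these fish weekly for 10 minutes with 0.2% calcein in zebrafish embryo medium, and record where each plate appears.

Second, select other carriers and non-carriers at sizes before, during and after plate formation. Apply calcein in the same way, wait one to two days, and stain for 15 minutes with 0.025% DASPEI in embryo medium. Score plates and neuromasts in each segment, and retire these fish from staining.

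Third, verify that old plates remain recognisable in the calcein cohort and that both structures are distinct at all sizes in the double-stained fish.

Fourth, test the effect in your own stock. Give a pilot group DASPEI on the full eight-week schedule. At every session, compare its counts and brightness with those of first-time siblings matched for stage and genotype, using the same handling, anaesthesia and imaging. Good, equal labelling throughout makes restaining reasonable. A decline in both groups calls for examining stage, handling and dye, while a decline in the pilot group alone means that single exposures should continue.

The separate groups cost more fish and cannot show how a particular neuromast changes. When families are large and the question concerns patterns at successive sizes, as here, adopt them from the outset and run the pilot in parallel.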